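When fast cases set the deadline, slow ones get recorded as failures. Take worms crawling towards a smell. After washing, normal worms leave promptly, but touch-insensitive mutants huddle for a quarter of an hour while the odour spreads and fades. Score everyone at an hour, and you probably underrate the mutants' attraction.

Or take mouse marrow progenitors being grown into dendritic cells. One kind delivers in a week, so that's when people harvest. Another peaks in the third week, probably because its route has more steps, and on the usual day it looks barren.

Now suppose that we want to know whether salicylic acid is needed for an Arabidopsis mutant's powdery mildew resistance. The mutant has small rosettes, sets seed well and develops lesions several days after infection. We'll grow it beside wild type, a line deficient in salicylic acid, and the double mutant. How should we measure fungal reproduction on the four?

Which is our latecomer? It's the leaf. Its lesions lag like the huddled worms, and the customary day-five count of sparse colonies is our one-week harvest. Mildew feeds on living cells, so before any die, even the resistant mutant may match wild type. We'd have no resistance for the double mutant to lose, and might call the hormone irrelevant.

Now for something the analogies can't tell you. A heavy inoculum can advance lesions from about day seven to day four, so the resistance probably depends on density too.

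Inoculate all four together at about 100 conidia per square millimetre. On day seven, stain leaves from at least ten plants each. The colonies will have run together, so count conidiophores per square millimetre, in random fields, dead or alive. And run a sparse set alongside, at one conidium per square millimetre, to see whether anything acts earlier.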